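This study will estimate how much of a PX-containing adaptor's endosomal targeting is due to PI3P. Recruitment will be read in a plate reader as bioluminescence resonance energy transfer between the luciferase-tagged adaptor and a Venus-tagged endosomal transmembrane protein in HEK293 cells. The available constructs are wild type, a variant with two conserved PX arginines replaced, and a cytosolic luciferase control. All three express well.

Both single substitutions will be added, because a combined mutant can also disrupt protein association. In TKS5, R93A abolishes MT1-MMP association and recruitment despite largely intact lipid binding, whereas R42A loses detectable lipid binding and largely keeps both.

Each mutant, full-length and as an isolated domain, will undergo lipid-binding assays and co-immunoprecipitation with candidate partners, including the Venus-tagged protein. The lipid-dependent fraction will be 1 − (mutant/wild type), using control-subtracted signals at matched donor and acceptor expression. Only lipid-defective mutants retaining partner association will qualify. If none does, the fraction will be reported as unresolved.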